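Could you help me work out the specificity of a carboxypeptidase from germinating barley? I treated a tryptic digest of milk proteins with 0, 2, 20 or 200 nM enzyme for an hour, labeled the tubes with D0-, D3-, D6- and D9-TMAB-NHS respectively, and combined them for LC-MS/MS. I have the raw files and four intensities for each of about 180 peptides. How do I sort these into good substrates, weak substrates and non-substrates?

Most people would divide D9 by D0 and call any drop cleavage. However, TMAB-NHS reagents can carry impurities that iodinate Tyr and His and cyanylate Cys, to a different extent for each tag. If D9 alone diverted 30% of an uncut peptide, you would call it a weak substrate. A loss in D0 could hide cleavage or suggest a product. I would proceed as follows.

1. Search your files with TMAB on Lys and N-termini, permitting nontryptic C-termini. Add variable oxidized Met, iodinated Tyr and His (+125.897 and +251.793 Da), and cyanylated Cys (+24.995 Da).

2. Verify that tag numbers equal free amines, charges suit the sequences, and most strong fragments are b or y ions.

3. Set aside every peptide with Cys, Tyr or His, however it behaves. This step matters most. The ordinary, unmodified peaks must go too, because they are the ones that lose signal, even when you cannot detect where it went. Roughly half your list may remain. Earlier alkylation should protect Cys, but does nothing for Tyr or His.

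4. Calculate 1 − D9/D0 for what remains. Use 60% or more for good substrates and 20–60% for weak ones, and treat smaller losses as no clear cleavage. Require D3 and D6 to fit the dose trend, and examine rising peptides separately as possible products.

5. Repeat with the tag order reversed. True losses will stay with the 200 nM reaction.

6. Measure the effect in your own reagents, since it has not been shown for all batches. Label four identical portions of untreated digest, one per tag, and compare ratio scatter between the peptides you kept and those you set aside. Restore the latter only if channels match and side products are negligible.

Describe Cys, Tyr and His as untested rather than disfavored. Synthetic substrates or label-free runs can fill that gap.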